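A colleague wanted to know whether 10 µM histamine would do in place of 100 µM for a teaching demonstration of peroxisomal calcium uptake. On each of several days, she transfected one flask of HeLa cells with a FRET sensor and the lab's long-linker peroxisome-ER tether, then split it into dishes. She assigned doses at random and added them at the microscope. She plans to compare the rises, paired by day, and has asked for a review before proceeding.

Her plan is sound. Tether experiments need extra care when different linkers are compared and the outcome is credited to membrane spacing. A linker can change how much tether reaches peroxisomes and where they lie, while native contacts can conceal differences between constructs. That situation calls for testing with and without ACBD5 depletion and comparing cells at similar targeting and position.

Here, every dish on a given day came from one flask carrying one construct. Targeting, position and native contacts vary among cells, but they have no systematic reason to differ between doses assigned at random. Her question is also about these cells just as they will be used. Depleting ACBD5 would add work without helping her choose a dose.

She should go ahead with the ordinary analysis.

1. Subtract background from both channels and calculate the FRET ratio over time, using the same cell inclusion rules for both doses.
2. Take the baseline just before histamine and the peak within a fixed window afterward. Report both, together with their difference. Keep healthy cells that fail to respond, because failures matter in a demonstration.
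3. Average the cells for each dose within each day. The independent transfection is the replicate.
4. Subtract the mean rise at 100 µM from the mean rise at 10 µM for each day. Plot those paired differences and give their mean with a confidence interval.
5. Compare that interval with the loss of signal she can tolerate, decided beforehand. A nonsignificant difference alone would not show that the doses are interchangeable.
6. Adopt the lower dose if its response is large and reliable enough for a class to see. Otherwise, keep 100 µM.

Her conclusion will describe the effect of histamine dose in cells expressing this tether, which is exactly what she needs to know.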